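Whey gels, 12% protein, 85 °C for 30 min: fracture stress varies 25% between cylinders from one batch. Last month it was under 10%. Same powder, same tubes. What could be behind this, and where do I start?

My best bet is small flaws in the cylinders, most likely air bubbles. Fracture starts at the worst defect, so a few bubbles can produce this much scatter. A change in stirring, a shorter rest or colder solution going into the bath could all explain it.

Start with your existing curves. If the initial slopes agree but the breaking points differ, suspect flaws. If the slopes vary too, suspect uneven heating or crooked ends. Then slice the weakest and strongest cylinders and look at them with a hand lens.

Pinholes mean air, while glassy specks mean undissolved powder, which is more likely if the bag has picked up moisture. To fix both, stir for two hours without a vortex and hydrate overnight in the fridge. Bring the solution to room temperature, centrifuge at about 1,000 g for five minutes, degas under gentle vacuum and fill down the tube wall.

Uneven heating comes next, and would show as strength following rack position. Check that the bath circulates, space the tubes out and keep the water above the sample level. Put a probe in spare filled tubes at the centre and edge, since a slow warm-up takes a good part of your 30 minutes. Cool all tubes together.

The third candidate is cutting and testing, especially if the blade or operator has changed. Use a fresh blade in a guide, discard the ends of each gel, oil the plates and let every cylinder reach the same temperature under cover.

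For the next run, split one batch, degas half and test eight to ten cylinders of each, recording rack position and height in the tube. If both halves still scatter with no pattern, check the load cell with a known weight and try an unopened bag of powder. Check the pH and water source too if the mean or opacity has shifted, as either can make gels more brittle.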